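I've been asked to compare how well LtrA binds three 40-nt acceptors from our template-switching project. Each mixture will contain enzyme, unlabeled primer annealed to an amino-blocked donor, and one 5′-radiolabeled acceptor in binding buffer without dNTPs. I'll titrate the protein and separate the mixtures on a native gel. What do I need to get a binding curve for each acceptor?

The usual approach is to quantify the slower band, which can mislead in a switching assay. There, LtrA can extend a labeled primer onto a second donor despite the amino block, making cDNA near the expected length with no acceptor in it.

My mixtures have no dNTPs, though, so no cDNA gets made. The label is also on the acceptor, so every band I see contains it. An acceptor-free lane would just be blank. I'll divide shifted counts by total counts in each lane and plot that against protein concentration as usual.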